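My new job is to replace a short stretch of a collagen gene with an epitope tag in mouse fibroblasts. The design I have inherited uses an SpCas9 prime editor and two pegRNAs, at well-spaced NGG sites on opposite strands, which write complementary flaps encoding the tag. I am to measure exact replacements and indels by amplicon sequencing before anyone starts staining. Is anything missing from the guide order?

A single pegRNA rewrites only one strand, and a nick in the other encourages the cell to copy the edit across. That is why ordinary prime editing often includes a separate nicking guide. In that setting I would look for edit-matching PE3b guides at NAG as well as NGG PAMs. An NAG guide gives a modest gain with very few indels at one or more sites in a mouse cell line, and a standard search would overlook it.

This design, though, has two pegRNAs writing complementary flaps, which makes it twin prime editing. Each strand already gets its own nick and its own new sequence. There is no separate nicking guide to choose, so widening the search for one would serve no purpose. Both pegRNAs also have suitable NGG sites.

What remains is routine. I need replicate transfections, untreated cells for background and primers outside the replaced stretch, and I will count exact replacements separately from indels. I am ordering the two pegRNAs as designed.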